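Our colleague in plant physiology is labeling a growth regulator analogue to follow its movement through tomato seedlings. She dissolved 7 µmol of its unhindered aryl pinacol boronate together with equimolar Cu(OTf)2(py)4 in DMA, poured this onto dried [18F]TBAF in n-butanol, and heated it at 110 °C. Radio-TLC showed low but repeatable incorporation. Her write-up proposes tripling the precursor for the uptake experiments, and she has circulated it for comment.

The proposed increase is premature. Making one stock of copper and boronate saves a transfer, but prevents copper from meeting fluoride first. With so little precursor, giving those two time together can raise conversion about twofold, possibly by forming a copper–fluoride complex.

She should keep her amounts and split the stock. The copper, about 4.9 mg in 100 µL DMA, should be stirred with the [18F]TBAF in 200 µL n-butanol for five minutes at room temperature. The boronate, in 300 µL DMA, belongs in the vial only after that interval. She can then heat for 10–15 minutes at 110 °C, cool, quench with 1 mL water, and read the TLC as before.

The approach has only narrow support, so repeated runs of each version should decide whether it suits her compound. Any adjustment of loading should come afterward.

More precursor can also mean more protodeboronated arene, which may elute near the tracer and bind the same plant target. She should check that separation against an authentic standard and identify her product by HPLC co-injection.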